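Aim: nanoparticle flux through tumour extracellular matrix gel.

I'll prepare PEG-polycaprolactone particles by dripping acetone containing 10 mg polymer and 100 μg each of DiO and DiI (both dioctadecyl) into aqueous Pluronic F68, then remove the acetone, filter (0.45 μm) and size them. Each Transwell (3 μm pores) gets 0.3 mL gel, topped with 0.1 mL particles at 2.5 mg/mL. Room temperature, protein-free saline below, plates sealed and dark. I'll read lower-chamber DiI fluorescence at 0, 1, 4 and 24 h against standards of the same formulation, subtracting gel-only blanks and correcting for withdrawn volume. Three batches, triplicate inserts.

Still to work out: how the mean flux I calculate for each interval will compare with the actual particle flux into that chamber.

Your reader detects DiI whether or not it is in a particle, so consider what you would see if no particles crossed. Dye would have to leave the polymer, traverse the gel and remain fluorescent in saline. With two C18 chains, DiI is practically insoluble in water and fluoresces poorly there. Transfer matters when membranes, lipoproteins or serum can accept it, but your receiver has none. Gel proteins might pick up a little, mostly retaining it, and Pluronic F68 forms micelles poorly at room temperature. Separate dye transport should therefore be very small.

Brightness per particle could also bias the conversion, because the dyes are concentrated enough for energy transfer and some quenching. However, standards of the same formulation share those effects, and polycaprolactone should barely degrade in 24 hours in the dark.

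The practical limit is sensitivity. Your gel will be roughly 3 to 9 mm thick in common inserts, whereas a 100 nm particle diffuses only about 1 mm in a day even in water. Without fluid flow through the gel, readings may stay near the blank, and a strong signal at one hour would suggest flow or a gap at the wall.

Wherever the signal is clearly quantifiable, your calculated flux should approximately match the actual mean particle flux into the chamber for that interval, with no appreciable inflation from leached dye. Report blank-level intervals as upper limits. You can confirm intact particles by exciting DiO and checking that the DiI-to-DiO emission ratio matches your standards.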